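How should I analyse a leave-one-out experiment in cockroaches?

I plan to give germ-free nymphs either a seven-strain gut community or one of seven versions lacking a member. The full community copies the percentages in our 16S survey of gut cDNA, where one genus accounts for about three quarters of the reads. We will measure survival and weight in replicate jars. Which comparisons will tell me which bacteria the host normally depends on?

Compare each omission with the full mixture, using jars as replicates, but first establish that the full mixture is a fair substitute for the natural flora.

Yours may not be. A genus with many ribosomes per cell takes an outsized portion of cDNA reads and can even displace the most numerous genus from first place. Converting those reads into cell numbers can make otherwise useful strains harmful. Removing the oversupplied member could then improve survival, and you would misread a dosing error as its natural role.

Resurvey replicate gut pools using bead-beaten DNA. Calculate each share as mean abundance divided by the summed means of your members, adding members if the top share greatly exceeds its surveyed range. Mix suspensions of equal viable density in those proportions.

DNA has biases too, and reports are not consistent across labs, so run a pilot against germ-free and naturally colonized nymphs. Look for survival and weight close to the natural group. Survival below germ-free signals harm, in which case try less of the dominant strain before starting the omissions.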